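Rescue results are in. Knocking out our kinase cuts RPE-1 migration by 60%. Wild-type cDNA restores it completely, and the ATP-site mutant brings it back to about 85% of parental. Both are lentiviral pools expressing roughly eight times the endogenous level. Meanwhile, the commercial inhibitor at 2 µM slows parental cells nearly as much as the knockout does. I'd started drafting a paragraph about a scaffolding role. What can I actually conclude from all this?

You can conclude that the protein is needed for normal migration, since wild-type cDNA rescues the knockout. I'd hold the scaffolding paragraph, though. The mutant recovers about three quarters of the deficit, but at eightfold expression that doesn't show catalysis is dispensable.

There are three explanations worth considering, likeliest first:

- The mutant retains some activity. Just 5 to 10% of normal could supply 40 to 80% of endogenous activity at that expression level, which would also fit the inhibitor result. An independent mutant at the catalytic aspartate, or a double substitution, is a stricter test.
- The role really is noncatalytic, and the inhibitor acts off target. That is plausible at 2 µM, so run a dose response and compare a structurally unrelated compound.
- The role is noncatalytic, but the inhibitor disrupts it by changing the kinase's conformation or interactions. Pursue this only if a verified inactive mutant rescues and those cells remain drug-sensitive while the knockout does not.

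Start by treating the parental, knockout and both rescue lines with inhibitor or vehicle. Further slowing of the knockout shows an off-target effect, provided it still moves enough to measure a drop. In parallel, blot for a substrate phosphorylation or autophosphorylation site. A drug-sensitive signal in the mutant rescue above the knockout baseline points to residual activity. Without a known site, use an immunoprecipitation kinase assay, bearing in mind that other kinases can copurify.

Then repeat the rescue near endogenous expression with wild type and both mutants, using a weak or doxycycline-titrated promoter or sorting for low expressers. If this is a scratch assay, track single cells too, so proliferation can't contribute. Rescue by two inactive mutants at native levels would justify proposing a scaffolding role, while failure despite stable protein would favor catalysis. A knock-in is the fallback if expression is hard to control.

For now, you could write: "The kinase is required for efficient migration, and an overexpressed ATP-site mutant substantially restores migration in knockout cells."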